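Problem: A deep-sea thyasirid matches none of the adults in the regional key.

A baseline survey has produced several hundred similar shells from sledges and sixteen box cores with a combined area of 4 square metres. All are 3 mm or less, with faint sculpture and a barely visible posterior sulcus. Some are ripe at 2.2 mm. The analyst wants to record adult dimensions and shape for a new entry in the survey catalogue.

Possible cause: The species may be minute, as many are. Alternatively, the collection holds only the smaller stages of an animal that later looks different. Maturity need not end growth, and surface-skimming sledges and small, partly sieved cores can overlook large individuals throughout a survey. Deeper burrowing, low abundance and patchy distribution are plausible but untested reasons.

Action: Work through these checks, giving priority to the second.

1. Make a table of size against sampler, with penetration, sieving depth and area.
2. Obtain deep-cutting trawl samples that retained abundant sediment, using archived regional material if necessary. Re-examine large thyasirids already sorted under different names. Even one confirmed large specimen can alter the entry, whereas further shallow samples add little. Wash any deeper core sections separately.
3. Estimate the density that a zero catch leaves possible, using 3 divided by the area cored. For 4 square metres, the 95% upper limit is about 0.75 large animals per square metre. Aggregation makes this less reliable, and it tells you nothing about discarded layers.
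4. Assemble a size series and chart shell ratios against length. Watch for increasing angularity, stronger sculpture, a clearer lunule and sulcus, and more lobes on the lateral pouches. If these are still developing at 3 mm, treat both shape and genus as provisional.
5. Confirm that size classes are one species from prodissoconch dimensions and ornament, or from DNA, since outline can mislead.
6. Enter greatest length and ripe length as separate facts. Where step 2 was impossible, use: "Recorded to 3 mm and ripe at 2.2 mm. Sampling may have excluded larger specimens, so fully grown dimensions and shape have yet to be confirmed."

Interpretation: A matching upper limit in deep, high-volume samples supports a small species. Documented cases of missed adults are few, so do not assume they exist or apply a size correction.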